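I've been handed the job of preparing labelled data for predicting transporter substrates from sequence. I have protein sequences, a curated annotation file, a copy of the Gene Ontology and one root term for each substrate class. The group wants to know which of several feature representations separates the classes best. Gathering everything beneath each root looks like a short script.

What would that script be trusting? It would trust each annotation, and also every is_a link between the annotated term and my root. Evidence codes cover only the annotation. A single bad link could hand me an entire family of false members with excellent credentials.

There is a concrete case to look for. In the 2025-03-16 release, GO:0004970 sits below GO:0015171, making glutamate-gated ion channels count as amino acid transporters. Yet glutamate only opens the gate. That one branch doesn't tell me how widespread such faults are, and links change, so I need to examine my own copy.

First I'll print each root and its descendants alongside their definitions and directly annotated proteins. Most of my effort goes into reading the terms that contribute anything. My test is whether the definition has the substrate crossing the membrane. When one fails, I'll trace its ancestry to locate the wrong link.

My allowed set will be the root plus descendants, less each faulty term plus descendants. If nothing fails, I cut nothing. I'll join that set to direct annotations only, since inherited ones might already contain the error. A protein from a deleted branch stays if another sound annotation qualifies it.

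Next I'll tabulate families, domains and other functions, and chase up anything odd. I want to see familiar transporters and no glutamate receptors.

For a second look, I'll standardize each representation, reduce it to the principal components covering 95% of the variance, and run an Isolation Forest. Anything flagged in at least half the representations gets read up on. Unusual doesn't mean mislabelled, though, and a large misplaced family might not look unusual at all.

Only then will I compare representations. If I drop statistical outliers, I'll do it within training folds to avoid inflating the scores. Whether a label is right remains a question of biology, whatever the scores say.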